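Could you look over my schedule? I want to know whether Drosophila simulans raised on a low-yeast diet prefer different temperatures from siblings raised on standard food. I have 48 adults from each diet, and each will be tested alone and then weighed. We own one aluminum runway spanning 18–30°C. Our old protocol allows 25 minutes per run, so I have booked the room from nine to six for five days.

Plan on three minutes per fly and a single reading. Long waits come from group assays, whereas a lone fly settles quickly, and waiting 10–20 minutes gives much the same answer. Your all-day schedule also adds unwanted variation, because flies choose warmer spots as the light period advances.

The evidence for three minutes is limited and may not carry over to your species, so check first. Compare readings at 3, 10 and 20 minutes, with about a dozen flies per duration, including both diets in case underfed flies walk slowly. Extend the wait only if the drift matters beside the diet effect you expect.

Then book the same two mid-afternoon hours each day. Let the gradient equilibrate for ten minutes, introduce a fly, leave it undisturbed for three minutes, and record the temperature where it sits. Remove it, recheck the gradient, and alternate diets.

With two minutes of handling, you can test 120 ÷ (3 + 2) = 24 flies per session. All 96 will take four afternoons, at matching times of day.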